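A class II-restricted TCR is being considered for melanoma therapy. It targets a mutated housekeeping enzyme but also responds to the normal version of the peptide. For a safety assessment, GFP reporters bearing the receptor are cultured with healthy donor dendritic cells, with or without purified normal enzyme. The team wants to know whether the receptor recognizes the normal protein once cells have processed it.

Displayed peptide comes from added enzyme plus, potentially, the dendritic cell's own supply. GFP saturates, so if that supply is sufficient, fed divided by unfed approaches one and a self-reactive receptor looks safe.

The unfed signal therefore needs its own test. Calculate unfed percent GFP with isotype minus unfed percent GFP with HLA blockade. A gap exceeding replicate noise flags recognition of healthy cells. Weaker presentation can relieve saturation, so also calculate fed minus unfed using that donor's monocytes. Since alloreactivity is blockable too, attribution requires enzyme knockdown and additional matched donors.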